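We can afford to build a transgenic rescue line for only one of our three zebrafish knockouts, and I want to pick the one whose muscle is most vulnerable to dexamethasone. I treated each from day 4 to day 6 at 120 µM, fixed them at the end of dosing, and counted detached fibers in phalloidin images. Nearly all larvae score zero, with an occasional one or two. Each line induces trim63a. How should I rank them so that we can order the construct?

The natural first move is to sort by mean count and break ties with trim63a. That would mostly rank noise, and transcript levels do not measure fragility. Weakened fibers can remain attached in undisturbed larvae, probably for lack of swimming, so postpone the order and collect informative counts.

Repeat the dosing, then let larvae swim unanesthetized at 39 °C for 1 hour immediately before tricaine and fixation. This condition is provisional, so first confirm that it mildly damages treated wild types while largely sparing vehicle controls. For each knockout and its wild-type siblings, include drug and vehicle groups, both heated and at 28.5 °C. Use at least 20 larvae per group across three independent experiments, and record deaths.

Score coded samples as having 0, 1–6, or at least 7 detachments, and compare distributions by chi-square or exact test. Choose the line with the largest reproducible excess over treated, heated wild types, provided its heated vehicle group stays nearly intact. Damage there signals drug-independent fragility. Do not dismiss a low-scoring line that barely swims.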